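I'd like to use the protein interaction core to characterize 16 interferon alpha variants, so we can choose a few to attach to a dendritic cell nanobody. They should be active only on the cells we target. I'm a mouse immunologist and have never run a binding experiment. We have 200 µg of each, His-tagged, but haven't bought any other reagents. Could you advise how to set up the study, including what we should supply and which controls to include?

Ask the core for surface plasmon resonance (SPR) against IFNAR2, the high-affinity receptor chain. This ranks binding to that chain, but only cell assays on the fusions can show selectivity. Check species before buying anything, because human IFNα2 works poorly on mouse cells.

1. Supply about 100 µg of IFNAR2 extracellular domain as an Fc fusion, from the species you'll treat, plus wild-type interferon made like your variants. Ask whether the core provides chips and buffer. If any mutations affect the IFNAR1 face, buy that chain too, though its weak binding is harder to measure.

2. Give the core about 75 µg of each variant, ideally at 0.5 mg/mL or more, with its molecular weight. Exchange into their buffer, since imidazole and glycerol distort the signal, and request an aggregation check.

3. Have them capture the receptor at low density on an anti-Fc or protein A chip and flow the interferons over it. Avoid nickel chips, which would bind your His tags. HEPES-buffered saline with 0.05% Tween 20 at 25 °C is standard.

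4. Pilot wild type and two variants. Start with threefold dilutions from 100 nM for wild type and 3 to 10 µM for weak variants, allowing two minutes for binding and five for dissociation.

5. Include an irrelevant Fc reference surface, buffer blanks, a duplicate concentration, and wild type at the start and end to check receptor stability.

6. Request the curves and each KD relative to wild type (higher means weaker). Undetectable binding can mean either useful attenuation or misfolding, which a thermal melt helps distinguish.

Meanwhile, titrate all 16 on splenocytes and measure pSTAT1 at 20 to 30 minutes. Also try anti-His flow staining on cells carrying both receptor chains (10 pM to 1 µM interferon, on ice), subtracting background on receptor-negative cells. A variant that binds one chain poorly can still bind cells well, leaving the nanobody little to rescue. Interferon receptors are sparse, so rely on SPR and pSTAT1 if wild type barely stains.

Fuse four or five spanning roughly 10- to 1,000-fold attenuation, favoring IFNAR2-face mutants that lose cell binding but still signal at high doses, because targeting can replace that initial capture. Cell binding is only a guide for interferon, so test rescue directly: compare dendritic cells with bystanders in the same tube, using an irrelevant-nanobody fusion as your control.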